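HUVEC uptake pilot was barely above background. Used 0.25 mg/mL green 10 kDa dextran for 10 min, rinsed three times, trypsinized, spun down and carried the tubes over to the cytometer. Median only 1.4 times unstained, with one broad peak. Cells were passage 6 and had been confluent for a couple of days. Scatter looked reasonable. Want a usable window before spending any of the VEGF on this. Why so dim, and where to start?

Most likely you just loaded too little dextran to clear the autofluorescence. Ten minutes at 0.25 mg/mL is a light pulse, and HUVECs have appreciable green background. If the dye is FITC, acidic endosomes dim it further. Quiescent, confluent cells may also take up less, but one broad peak is normal.

Start with 1 mg/mL for 30 minutes, ideally using Alexa 647 dextran, on cells at 70 to 80% confluence. Keep the monolayer if your question needs it. Wash with ice-cold PBS, trypsinize as briefly as possible, then keep everything on ice and read promptly, since warm cells return some dextran to the medium.

One plate should sort this out. Compare 0.25 and 1 mg/mL at 10, 30 and 60 minutes, with unstained cells and matching ice controls, plus subconfluent and confluent wells at one setting. Choose the shortest pulse giving roughly five times the ice control while signal is still rising. If everything stays dim, look at a well before trypsinizing. Bright puncta point to loss during harvest or cytometer settings, and imaging would then be a good fallback.

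Run the pilot in the medium you'll use for stimulation, such as basal medium with 0.5 to 1% serum after a few hours' starvation. Complete endothelial medium often already contains VEGF, which could mask your response.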